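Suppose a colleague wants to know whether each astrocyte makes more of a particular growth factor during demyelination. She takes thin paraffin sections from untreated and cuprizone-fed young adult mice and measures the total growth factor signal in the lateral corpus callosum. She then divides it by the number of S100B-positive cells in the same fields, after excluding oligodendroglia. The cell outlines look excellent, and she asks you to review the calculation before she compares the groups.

Dividing by an S100B count is the natural first choice, but in this region it can omit a third or more of GFAP-positive cells under either diet, despite near-complete labeling at the midline. Any signal from those cells stays in her numerator, inflating the ratio, perhaps unequally between groups. Neither clean outlines nor excluding oligodendroglia restores them. She should choose by local coverage and restain with GFAP at 1:200 to detect them. Since GFAP is not known to be complete there, she should measure signal within GFAP-positive cells and report it per GFAP-positive cell.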